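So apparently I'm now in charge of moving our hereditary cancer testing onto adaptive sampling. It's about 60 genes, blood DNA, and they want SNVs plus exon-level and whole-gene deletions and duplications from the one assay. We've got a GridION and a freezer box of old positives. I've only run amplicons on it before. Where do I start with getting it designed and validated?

Start with the target file and a small pilot, because depth per flow cell will decide whether this is affordable. Include each whole gene and promoter with about 20 kb either side, plus EPCAM and the region upstream of GREM1 if relevant. Include PMS2CL alongside PMS2, and expect that gene to need separate validation.

Shear 2 to 3 µg of DNA to roughly 10 kb and use the ligation kit on R10.4.1 flow cells. Begin with one sample per cell for 72 hours, washing and reloading about daily, and aim for 30× on target. Barcode only if the pilot shows depth to spare. For high sample numbers, a PromethION or short-read capture is usually more economical.

Use super-accuracy basecalling, Clair3 for small variants, and Sniffles2 plus a depth-based caller, since whole-gene events can have breakpoints outside your targets and Sniffles' coverage filter can discard real events over 50 kb. Setting `--long-del-coverage 1.5` can recover deletions but may add false calls, so test it on your adaptive sampling data. Rely on depth for large gains, which tuning may not recover. Keep the rejected reads, which provide useful background coverage for copy number.

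Agree acceptance criteria with your quality lead, then lock the pipeline. Validate with HG002 and blinded positives, including single-exon and whole-gene deletions and duplications (your largest among them), and homopolymer variants such as MSH2 c.942+3A>T. Detecting 59 of 59 supports at least 95% sensitivity with 95% confidence, assessed per variant class. Add repeat runs, downsample to set minimum depth, and retain MLPA for confirmation.

Check fragment sizes in that freezer box first, because degraded DNA enriches poorly.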